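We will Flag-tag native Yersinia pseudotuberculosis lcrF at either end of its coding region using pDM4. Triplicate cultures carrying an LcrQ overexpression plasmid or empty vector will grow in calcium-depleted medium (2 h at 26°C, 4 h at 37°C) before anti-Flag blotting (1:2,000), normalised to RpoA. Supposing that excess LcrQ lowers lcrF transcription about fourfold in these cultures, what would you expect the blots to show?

Let's start with a quarter as much lcrF message. At 37°C its RNA thermometer opens and permits translation in both cultures. Little LcrF is made at 26°C, so we have hardly any earlier pool to mask the difference, and protein accumulated over four hours should broadly follow the message.

Could the Flag sequence itself alter transcript levels? It adds only about 24 bases and leaves the native promoter intact. Any effect is also shared by the LcrQ and empty-vector cultures, so it largely cancels in our ratio. To mislead us, it would have to change the response to LcrQ, and we are supposing that the fourfold drop occurs in these very cultures.

An N-terminal tag could alter translation initiation, and a C-terminal tag could affect stability or the nearby DNA-binding domain. That might give the two strains different starting intensities, so we compare each with its own control.

We therefore expect a band at roughly 32 kDa that is clearly weaker with excess LcrQ in both tagged strains, at roughly a quarter of the empty-vector signal after normalisation, with RpoA essentially unchanged.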